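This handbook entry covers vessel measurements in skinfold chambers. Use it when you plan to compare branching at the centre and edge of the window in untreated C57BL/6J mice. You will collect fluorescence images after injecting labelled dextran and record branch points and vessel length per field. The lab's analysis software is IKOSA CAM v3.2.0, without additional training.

A quick export could give up to around ten times the branches you would count yourself, while length and overlay both seem acceptable.

1. Enlarge the broadest vessels on the overlay first. Look for meshes within a lumen and clusters of marks at one fork, because these are the probable source of the excess, although counting conventions may add to it.
2. Record which vessels qualify, especially whether capillaries do, so that centre and edge are judged alike.
3. Assign every image to one rater, because even people trained together count systematically differently.
4. Trace the vessels by hand, skeletonize the tracing and count its junctions. This takes about twelve minutes per image and provides your branching result.
5. Compare automated length with traced length in identical regions. Agreement lets you use the software for length, but does not validate its branches.
6. Apply no divisor or offset to automated counts, because the ratio depends on the tracer and the gap widens as counts rise.

Base the centre-to-edge comparison on the hand counts.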